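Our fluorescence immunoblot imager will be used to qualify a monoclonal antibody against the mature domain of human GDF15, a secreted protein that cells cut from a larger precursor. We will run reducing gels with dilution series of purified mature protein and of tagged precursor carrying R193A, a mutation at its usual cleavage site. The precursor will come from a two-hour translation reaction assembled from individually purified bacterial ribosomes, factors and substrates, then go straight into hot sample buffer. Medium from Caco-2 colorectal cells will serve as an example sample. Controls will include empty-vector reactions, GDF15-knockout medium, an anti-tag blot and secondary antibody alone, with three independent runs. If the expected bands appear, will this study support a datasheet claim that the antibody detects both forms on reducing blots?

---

The claim depends on each band being what its label says, so my first concern is whether the precursor stays intact. Mutating one arginine need not abolish processing, because mammalian proprotein convertases can use neighbouring basic residues. In a cell-made preparation, released mature protein could therefore supply signal credited to the precursor. Here, though, translation uses purified bacterial components, with no secretory pathway or convertases, and hot sample buffer ends the reaction after two hours. There is little opportunity for cutting. The gel would also separate any released mature chain, at about 12 kDa, from precursor at roughly 35 kDa, whose identity the anti-tag blot checks independently.

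Next I wonder whether this artificial precursor fairly represents the natural one. The reaction will not glycosylate it and may not form the correct disulfides. That would matter for recognition of folded protein, but heat, detergent and reductant unfold both versions and break those bonds anyway. The N-linked glycan belongs to the propeptide, so its absence should shift migration without changing a mature-domain epitope. Residue 193 also lies upstream of the mature domain, which begins at 197, leaving the antibody's target sequence unaltered. An antibody needing the free end created by cleavage would miss the precursor, giving a visible failure rather than a false pass.

Could an unrelated protein produce a convincing band? The translation mixture is rich in ribosomal proteins and factors, some of similar size and possibly tagged, but these are equally present in the empty-vector reaction. Knockout medium tests the same possibility for the Caco-2 sample, and secondary antibody alone exposes signal unrelated to the primary. Dilution series and three runs will show whether detection follows loading reproducibly. Even if Caco-2 medium shows only mature protein, the defined standards carry the claim.

Yes, I am confident that the expected bands, with clean controls, would support a datasheet claim of detecting both forms on reducing blots. Go ahead as planned.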